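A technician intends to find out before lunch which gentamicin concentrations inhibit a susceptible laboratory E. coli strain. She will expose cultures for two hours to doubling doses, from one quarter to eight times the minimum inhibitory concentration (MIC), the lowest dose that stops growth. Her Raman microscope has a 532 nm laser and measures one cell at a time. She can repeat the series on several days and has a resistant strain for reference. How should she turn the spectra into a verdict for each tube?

**1. What should she look at first, and why not each tube's average?**

She should look at individual cells. In a susceptible laboratory E. coli strain, gentamicin sends some spectra in one direction and others in the reverse direction, while roughly half look unchanged near the MIC. The shifts partly cancel in an average, and the unchanged cells dilute what remains.

She should measure about 50 cells per dose and 50 untreated cells that day. After removing glass and fluorescence background, she normalises over 650–1750 cm⁻¹ and subtracts the untreated mean from every spectrum. She then plots treated and untreated cells on the first two principal components, the main axes of variation, keeping doses and days apart.

**2. How does she get from the plots to a verdict?**

A one-sided spread with a clear mean calls for averaging or a threshold first. No spread calls for a signal check and plating to confirm that the drug works.

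If cells extend beyond the controls on both sides, she can try voting. She builds a gentamicin library of control-subtracted spectra from susceptible cells, at 532 nm and 15 seconds per cell. Untreated cells are labelled "no effect" and cells at inhibitory doses "effect". On the full spectra she trains a support vector machine with a radial kernel, a classifier that allows curved boundaries. For each new tube she measures five treated cells and five controls, classifies the treated cells and takes the majority. Across doubling doses, votes in the training strain flip around the MIC and are least reliable just below it, so she confirms the endpoint by growth.

**3. A classmate asks, "What makes the cells go opposite ways, and would the answer change her plan?"**

The cause is unsettled, and her plan doesn't rest on it, because opposite shifts offset each other whatever produces them. That alone doesn't make voting more accurate. She should score voting and averaging on days left out of training, including the resistant strain, and adopt whichever gets more calls right.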